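Dear colleague,

A test tuned to a strong responder can make a weaker one look incapable.

The yeast complex CORVET ties membranes together, yet seems dead on artificial vesicles made for its less demanding relative, HOPS. Give it several times more of one signalling lipid, in a suitable background mixture, and it works.

Likewise, a stain that finds the protein LRRK2 in human immune cells may not distinguish normal mouse cells from those lacking the gene. The mice probably just make less, since extra gene copies bring the signal into view.

Both blanks conceal a real capacity. Now to your plan.

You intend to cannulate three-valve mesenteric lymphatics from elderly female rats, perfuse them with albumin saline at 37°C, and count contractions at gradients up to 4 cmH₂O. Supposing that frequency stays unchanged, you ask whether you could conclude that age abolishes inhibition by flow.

You could not. Your gradient is the borrowed recipe, and your long segment the demanding subject, probably because its resistance limits shear. You would blame age for something that healthy vessels also do: with three or four valves, they rarely respond under these conditions.

Use two-valve segments, most of which normally respond, and include young controls. If you need length, add 1 mM luminal L-arginine, a nitric oxide precursor, and report the response as enhanced. It often defeats 100 µM L-NAME, so block nitric oxide synthesis only in separate, unsupplemented vessels.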